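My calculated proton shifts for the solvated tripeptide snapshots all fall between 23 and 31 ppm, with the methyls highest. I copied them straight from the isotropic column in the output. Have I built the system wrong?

Nothing here suggests a badly built system. That column contains absolute shieldings, and 23 to 31 ppm is just right for peptide protons. Methyls are the most shielded, so they come out highest.

To get shifts, subtract each value from the proton shielding of a reference. Optimise TMS, run it with the same functional, basis set and solvent model, and average its twelve protons. You should get roughly 31 to 32 ppm. With 31.7, for example, your range becomes 0.7 to 8.7 ppm, and none of the snapshots needs rerunning.

When you compare with experiment:

- Average each proton over all snapshots, then over equivalent positions, such as the three in a methyl. Leave out the water protons.
- Expect most side-chain methyls near 0.8 to 1.5 ppm, alpha protons near 3.8 to 4.8, and amides around 8.
- Compare directly with DSS-referenced data, since the proton difference from TMS is negligible here.

If a systematic error remains, fit shielding against experimental shift for the carbon-bound protons and convert using that line. Agreement within 0.2 to 0.3 ppm is respectable. Keep amides out of the fit, because they depend strongly on hydrogen bonding and converge slowly.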